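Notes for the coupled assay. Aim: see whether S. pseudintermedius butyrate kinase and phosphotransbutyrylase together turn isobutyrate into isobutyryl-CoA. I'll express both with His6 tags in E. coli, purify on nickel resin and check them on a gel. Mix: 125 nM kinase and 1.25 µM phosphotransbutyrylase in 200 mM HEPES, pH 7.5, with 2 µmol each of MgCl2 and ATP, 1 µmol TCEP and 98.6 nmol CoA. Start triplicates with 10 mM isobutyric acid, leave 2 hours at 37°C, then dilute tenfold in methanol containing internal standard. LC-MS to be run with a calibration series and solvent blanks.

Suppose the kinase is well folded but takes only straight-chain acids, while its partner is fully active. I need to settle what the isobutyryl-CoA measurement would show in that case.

Phosphotransbutyrylase needs an acyl phosphate to acylate CoA. If the kinase rejects isobutyrate, its partner has nothing to work on, even in tenfold excess. A wrong answer would therefore be a product peak despite clean gels, good calibration and empty solvent blanks, and its source would have to lie in the reaction mixture.

Spontaneous synthesis is not credible. A free carboxylate and a thiol form negligible thioester in water at pH 7.5, and MgATP does not appreciably activate the acid unaided in two hours. Carryover from E. coli is also unlikely to give much. Nickel purification removes most metabolites and host enzymes, and residual acetate kinase handles branched acids poorly. Even one bound acyl-CoA per enzyme molecule would supply only about 1.4 µM.

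A more plausible source of a trace peak is n-butyrate in the isobutyric acid. This kinase would accept it, and butyryl-CoA has the same mass as isobutyryl-CoA, fragments similarly and can coelute. An illustrative impurity of 0.01 to 0.1% would give at most 1 to 10 µM. The volume is unstated, but in 200 µL the CoA would be about 500 µM, so that is 2% conversion or less. It could mislead if any detectable peak counted as positive, but would not resemble the tens to hundreds of micromolar roughly expected from a working pair.

With a strictly straight-chain kinase, the measurement should show essentially no isobutyryl-CoA, giving baseline or a trace signal with nearly all the CoA unacylated. A small peak should be compared with a no-kinase reaction and resolved against both isomer standards before being credited. A parallel reaction with n-butyrate would confirm that the negative reflects specificity rather than inactive enzyme.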